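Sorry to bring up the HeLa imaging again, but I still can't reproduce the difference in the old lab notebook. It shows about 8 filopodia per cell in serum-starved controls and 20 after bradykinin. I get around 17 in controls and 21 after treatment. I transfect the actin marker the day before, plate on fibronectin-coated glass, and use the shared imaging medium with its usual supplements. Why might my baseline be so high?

My best bet is that your controls aren't really starved. If the shared medium's supplements include serum or growth factors, they could induce filopodia and leave bradykinin little room to act. Starve overnight, then wash and image in unsupplemented medium.

Next is the actin marker, since high expression can alter protrusions. Use less DNA and score only dim cells. Fibronectin also promotes filopodia, especially during spreading, so match the notebook's coating and time since plating.

Also check the supplements for the antifade propyl gallate, which can increase filopodia in cells starved of glucose and serum, probably by converting superoxide to the signal, hydrogen peroxide. Serum-starved HeLa may differ, so if it's there, see whether omitting it or adding 60 µg/mL catalase lowers your baseline.

To separate these, compare shared and unsupplemented serum-free medium, with and without bradykinin, including untransfected coverslips, then fix and stain with phalloidin. If every baseline stays high, try uncoated glass and recount some old images if they survive, since your predecessor may have used a stricter length cutoff.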